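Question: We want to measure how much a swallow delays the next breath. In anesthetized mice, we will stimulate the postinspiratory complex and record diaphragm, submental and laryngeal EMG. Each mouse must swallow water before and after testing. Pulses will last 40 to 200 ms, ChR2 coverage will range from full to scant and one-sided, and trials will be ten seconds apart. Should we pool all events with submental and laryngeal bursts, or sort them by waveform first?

Best answer: Most people would ask whether anesthesia is suppressing swallowing, but your water tests cover that.

I would look at the range of coverage, which means that the same stimulus engages a whole control circuit in some animals and a scrap of it in others. A scrap may be able to excite the right muscles without running the program that links them. Pooling would then mix breaths that follow swallows with breaths that follow something else. You would overcount swallows and credit them with a delay that partly belongs to another event. Whether the average would rise or fall can't be known beforehand.

There is a specific candidate for that other event. In mice with sparse, asymmetric ChR2, submental activity can persist, but with the laryngeal peak ahead of it. These bursts do not outlive the light, and longer pulses draw them out, possibly because the swallow generator never fully takes over. The pattern is still provisional, but your design already lets you look for it.

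Sort first, then. For each event, subtract the submental peak time from the laryngeal one. Within each mouse and pattern, plot burst length against pulse length. Keep as swallows the events with positive lag that outlast brief pulses and show almost no slope. Check that your timing rules accept the water swallows, without demanding equal size, since real light-evoked swallows may have half the submental amplitude. Give events with negative lag and positive slope a class of their own, apart from mainly laryngeal responses, and calculate their respiratory delay separately.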